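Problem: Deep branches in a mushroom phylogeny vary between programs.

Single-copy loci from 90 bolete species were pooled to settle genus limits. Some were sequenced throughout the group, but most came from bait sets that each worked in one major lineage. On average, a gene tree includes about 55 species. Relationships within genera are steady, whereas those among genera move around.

The telling detail is that most baits worked in a single lineage, making those loci clade-restricted. About 40% missing would ordinarily suit hybrid weighted ASTRAL, but that advice assumes scattered gaps. When presence follows clades, both weighted ASTRAL and ASTRAL-III lose accuracy, whereas support-weighted ASTRID tends to keep it.

Sort the species-by-locus table by lineage to verify the blocks. Leave weak branches in place, compute aBayes supports, and convert each value s to (3s − 1)/2. Then run weighted ASTRID with imputation enabled, so that pairs never found together receive a distance. Take this as your working tree and label the nodes that other programs contest.

Reassess if the dataset changes. Dispersed gaps up to about 60% favor hybrid weighted ASTRAL. Near 80% or higher, its edge can reverse, so use Asteroid and unweighted ASTER together with ASTRAL-III, which is unsafe alone on the sparsest data.

Little is known about clade-restricted loci lacking more than about half the species. In that case, simulate data with your block structure and compare Robinson–Foulds errors before choosing.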